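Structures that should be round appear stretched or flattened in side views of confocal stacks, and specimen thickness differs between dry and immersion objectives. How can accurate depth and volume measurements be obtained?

The usual cause is refractive index mismatch between the immersion medium and the specimen, which makes the focus move a different distance from the stage. A dry objective makes an aqueous or mounted specimen look flattened, while an oil objective makes an aqueous one look stretched. The best remedy is to match them, using water immersion for samples in buffer, glycerol immersion for glycerol mounts, and oil for media near 1.52. Use a 0.17 mm coverslip and adjust any correction collar for the brightest image at depth.

For existing stacks, multiply the z spacing by the sample index divided by the immersion index. This gives about 1.33 for a dry lens imaging into water and 0.88 for oil into water, and volumes scale by the same factor. Check that the software has not already applied it. The ratio becomes less accurate at high numerical aperture, where an aperture-dependent correction or a measured factor is better.

Small objects look elongated even with matched media, because axial resolution is typically at least three times worse than lateral. Use a high-aperture lens, a pinhole of 1 Airy unit and steps of half the axial resolution or less, then deconvolve before segmenting with a consistent threshold.

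Flattening can also be real, since coverslips compress tissue and hardening mountants shrink it. Spacers and a nonsetting medium prevent this.

To separate these effects, image fluorescent beads of 10 to 15 micrometers in your medium. Their width divided by their apparent height gives an approximate correction, although the beads' own refraction can bias it. Round beads alongside flattened tissue suggest physical compression. If large objects remain distorted with matched media, have the z drive calibrated. After correction, the same specimen should give the same thickness with both objectives.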